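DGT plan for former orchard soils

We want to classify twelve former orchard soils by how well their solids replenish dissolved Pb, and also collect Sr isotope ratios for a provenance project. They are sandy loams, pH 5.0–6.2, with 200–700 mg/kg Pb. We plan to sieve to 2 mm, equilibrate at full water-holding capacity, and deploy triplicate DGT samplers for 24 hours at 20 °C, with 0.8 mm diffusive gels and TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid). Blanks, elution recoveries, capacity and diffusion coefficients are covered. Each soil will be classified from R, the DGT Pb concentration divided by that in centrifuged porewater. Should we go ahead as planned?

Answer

R measures resupply only if the sampler removes Pb without otherwise changing the soil, and if both concentrations describe comparable Pb. Over 24 hours, your geometry clears the equivalent of roughly 20 mL of porewater. At a plausible 50 µg/L, that is 1 µg of Pb, against a hundred or more in the nearest millimetre of soil, so exhausting the solids is unlikely. Oxygen loss is also a minor concern in thin, briefly wetted layers of sandy loam.

The binding layer deserves more thought. Di(2-ethylhexyl)phosphoric acid is a cation exchanger that, in its acid form, releases protons as it binds metals, including calcium. Pb contributes only nanomoles, but 20 mL of porewater with 1 mM Ca holds 20 µmol. Binding even a quarter of that would release 10 µmol of protons. The nearest millimetre contains about half a gram of soil, which might need only 5 to 15 µmol to drop a whole pH unit. Such a drop could raise dissolved Pb severalfold, inflating R most in the least buffered soils. Actual release depends on the resin's loading and conditioning, but blanks, recoveries and calibration in stirred solution would not expose the effect.

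The denominator can err too. Centrifuged porewater retains fine iron oxide and humic colloids, which can carry much of the Pb while crossing the gel slowly or not at all. If half the Pb travels that way, a perfectly replenished soil gives R near 0.5. Since R spans only about 0.1 to 1, either bias could move a soil between classes, and you cannot rely on their cancelling.

I would keep TK100 for Sr isotopes and make two changes for Pb. Classify from separate sodium-form Chelex samplers, which exchange mainly sodium for calcium, and calculate R against ultrafiltered porewater, accepting that it remains an operational index. Acidification is a risk of uncertain size, but I am fairly confident that the original design could not separate it from good resupply.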